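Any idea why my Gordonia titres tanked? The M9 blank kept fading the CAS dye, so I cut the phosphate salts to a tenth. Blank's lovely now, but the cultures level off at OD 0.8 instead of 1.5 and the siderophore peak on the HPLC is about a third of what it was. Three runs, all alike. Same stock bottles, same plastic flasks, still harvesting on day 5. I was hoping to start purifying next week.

The phosphate cut is the likely cause, since it can lower both growth and siderophore yield. Your cultures may well be turning acidic. Phosphate is the only real buffer in M9, and you've taken it from about 70 mM to 7 mM, which won't absorb the acid released as the cells use ammonium. Check the pH of a spent culture today, as anything below about 6 would support this.

To purify next week, go back to full-strength M9 and follow production by HPLC. The phosphate was only troubling your assay, and you already know that medium works. Start a preculture now so you can still harvest on day 5. For CAS, dilute both supernatant and medium blank fivefold in water, with standards in equally diluted medium, and check that the diluted blank reads like water with the reagent.

If dilution leaves too little signal and you need a CAS-compatible medium, run these small flasks alongside, following pH, OD and peak area from day 3:

- Try your low-phosphate medium with 75 to 100 mM MOPS at pH 7.2. Recovery would confirm the buffering problem, though buffer alone may not restore the full yield. Filter-sterilise the MOPS and check a fresh blank, since it can bring in some iron.
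- Try the same with 10 mM KCl added. The cut also took potassium down to about 2 mM, which is probably enough but is easy to test.
- Try half-strength phosphate with 50 mM MOPS as a compromise, diluting samples and blank equally for CAS.

If the spent medium is still near neutral, check how the recipe was changed. Using a tenth of a combined M9 salts stock would also have cut the nitrogen, in which case restore ammonium chloride to 1 g/L. If growth recovers but the peak stays small, lower phosphate may have left trace iron more available, so reduce any iron you add or treat the buffer with Chelex.

For the prep, pass the cell-free supernatant over XAD-16 or C18, wash with water and elute with methanol, keeping the flow-through until you've checked that your peak bound. The phosphate washes out, so you can use CAS on the fractions anyway, with a matching solvent blank.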